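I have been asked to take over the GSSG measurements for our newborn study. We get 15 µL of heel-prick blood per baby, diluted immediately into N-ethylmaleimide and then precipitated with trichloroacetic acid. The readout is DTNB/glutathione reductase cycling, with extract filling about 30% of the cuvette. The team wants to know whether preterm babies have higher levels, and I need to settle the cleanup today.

Ordinarily I would remove the N-ethylmaleimide with dichloromethane, but with this much extract that would itself cost about half the reductase rate. Chloroform or ethyl acetate would cost more. Extracting my standards likewise would fix the calibration, yet these tiny samples would still have lost half their signal.

I'll use 1-octanol, which hardly enters water and leaves about 95% of the activity. Each 150 µL supernatant gets three two-minute shakes with fresh 750 µL portions, and after each spin I discard the top layer. Then I can neutralize and assay alongside matching standards, without evaporating anything.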